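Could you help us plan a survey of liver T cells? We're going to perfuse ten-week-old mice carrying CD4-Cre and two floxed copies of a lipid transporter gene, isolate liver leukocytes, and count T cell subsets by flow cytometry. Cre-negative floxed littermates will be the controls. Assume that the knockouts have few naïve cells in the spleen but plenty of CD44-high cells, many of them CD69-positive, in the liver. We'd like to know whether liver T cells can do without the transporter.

The answer depends mainly on whether those liver cells have lost the gene. In CD4-Cre mice with depleted naïve cells, undeleted cells can fill the CD44-high compartment of either lineage. How far this extends into nonlymphoid organs is not established, so test the liver directly.

1. **Sort at ten weeks.** From spleen, collect naïve, CD62L+CD44+ and CD62L−CD44+ cells for both CD4 and CD8. Collect the same subsets from liver as numbers allow, keeping your CD69-positive population separate. Neither residency markers nor deletion in the spleen can establish its genotype.

2. **Genotype every fraction.** Use genomic PCR that distinguishes floxed from deleted alleles. Check sort purity, since contaminating non-T cells will contribute floxed DNA.

3. **Quantify mixtures.** Try qPCR first. Take ΔCt as the floxed exon's Ct minus that of an unaffected locus, and subtract the ΔCt of Cre-negative floxed cells to get ΔΔCt. The retained allele fraction is r = 2^(−ΔΔCt). With two floxed alleles, the fraction of cells holding an intact copy lies between r and min(2r, 1).

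4. **Correct the counts.** Subtract those cells from each subset, and present mutant cells per liver as a range. Raw totals would credit the knockout with cells that still have the transporter gene.

5. **Follow up any outgrowth.** Outgrowth alone doesn't separate poor survival from poor division. If you need that distinction, use BrdU pulse-chase for persistence and transfer of CFSE-labeled cells into Rag-deficient hosts for division, working with young mice and subsets with confirmed deletion.

6. **Draw the conclusion.** If the liver population is fully deleted and normal in number, report that it can be maintained without the transporter. If undeleted cells dominate, report escape, and conclude that transporter-deficient cells fail to persist or compete for a place in that population.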